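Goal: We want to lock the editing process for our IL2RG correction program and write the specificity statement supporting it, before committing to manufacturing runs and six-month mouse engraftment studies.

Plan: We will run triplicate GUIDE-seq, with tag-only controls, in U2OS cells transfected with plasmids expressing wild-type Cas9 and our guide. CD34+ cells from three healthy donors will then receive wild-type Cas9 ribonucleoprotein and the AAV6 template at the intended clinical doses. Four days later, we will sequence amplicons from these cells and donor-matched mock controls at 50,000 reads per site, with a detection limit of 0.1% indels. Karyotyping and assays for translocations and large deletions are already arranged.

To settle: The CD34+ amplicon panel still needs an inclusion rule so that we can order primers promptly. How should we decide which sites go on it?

Plasmid expression in U2OS cells keeps Cas9 and guide around for days, whereas our CD34+ cells will see a short pulse of ribonucleoprotein. Both use wild-type Cas9, so we expect the discovery screen to be the more permissive setting, and many of its sites should prove unedited in the product. The tag also enters spontaneous breaks, which may be common in a cancer line, but our tag-only controls and a requirement for resemblance to the target should remove most of those.

It would be tempting to take only the top sites by read count. However, those counts reflect tag capture, repair and copy number in U2OS as well as cutting, so their order may not hold in CD34+ cells. Requiring a site in all three replicates has a similar weakness, because rare but real events will drop out by chance. An extra primer pair costs very little beside a manufacturing run.

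The plasmid may also change the guide itself. If it uses a U6 promoter and our spacer does not begin with G, the usual added G can alter cutting at mismatched sites, sometimes reducing it. Together with differences in chromatin and genome sequence, this leaves a modest risk that U2OS misses something our clinical guide cuts. Such sites would most likely be close sequence matches, which we can list today.

The AAV6 template can lodge in off-target breaks as well as repair the intended one, and long insertions would drop out of short amplicons. We would expect those sites to acquire ordinary indels too, so this limits what our percentages mean without changing which sites we choose. Large deletions and translocations already have their own assays.

We will therefore include the on-target site and every site with a plausible guide match that appears in any GUIDE-seq replicate and is absent from the tag-only controls, with no cutoff by rank. As one precaution, we will add all predicted genomic sites with a suitable PAM and up to three mismatches, and order those primers now. We are fairly confident that this panel will catch any substantial off-target editing in these donors, and it will support a statement about indels at or above 0.1% at the sites tested.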